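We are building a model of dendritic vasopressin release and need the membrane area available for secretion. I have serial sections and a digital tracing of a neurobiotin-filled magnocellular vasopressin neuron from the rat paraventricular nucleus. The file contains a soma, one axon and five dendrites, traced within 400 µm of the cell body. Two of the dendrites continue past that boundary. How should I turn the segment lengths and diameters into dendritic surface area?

Recheck those five labels first. Limited anatomical evidence shows that these neurons can have several axon-like processes, which would inflate your area if labeled as dendrites. Return to the slides and follow every process completely, looking past myelinated tracts where staining may resume. A course toward the median eminence, a long untapering run or extensive fine beaded branching suggests an axon, but beads alone do not. Tally independent axons, collaterals and ambiguous beaded processes separately. Then sum π × diameter × length over dendritic segments, and run your model with and without the ambiguous ones.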